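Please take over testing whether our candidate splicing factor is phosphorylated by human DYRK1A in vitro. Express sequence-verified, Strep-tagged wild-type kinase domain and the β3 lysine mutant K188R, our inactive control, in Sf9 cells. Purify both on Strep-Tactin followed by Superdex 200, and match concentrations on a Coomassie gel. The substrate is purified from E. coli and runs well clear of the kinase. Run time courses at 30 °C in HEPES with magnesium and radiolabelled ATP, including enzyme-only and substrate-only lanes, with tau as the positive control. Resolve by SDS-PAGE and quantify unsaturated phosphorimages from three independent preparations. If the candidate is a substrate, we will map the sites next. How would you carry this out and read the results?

A labelled candidate band tells us that some kinase was in the tube, so we need to see whether the controls tie it to DYRK1A. Sf9 cells contain kinases that could co-purify, but Strep-Tactin followed by gel filtration should remove most, and K188R passes through the same process. The mutant could fold differently and carry different passengers, which matching Coomassie bands would not exclude. However, a false positive would require a contaminant that preferentially follows wild type through both columns. Nothing here suggests that, and the Superdex profiles will already reveal gross aggregation.

Could the conservative lysine-to-arginine change leave activity? This lysine positions the ATP phosphates, and arginine substitutes poorly in DYRK1A, so it is a suitable inactive control. Tau incubated with the mutant will expose meaningful residual or contaminating activity, and a trace would only narrow the contrast. Wild type needs no upstream activator because it autophosphorylates its activation-loop tyrosine during maturation.

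We could also mistake kinase autophosphorylation for substrate labelling, but the proteins separate well and the enzyme-only lane reveals labelled fragments. The bacterial substrate is unlikely to arrive with its sites occupied, and the substrate-only lane checks for accompanying activity. Tau has different sites and kinetics, so we use it to establish enzyme activity without expecting the candidate to match it.

I am fairly confident in the design and would go ahead as planned. Labelling that rises with time with wild type, stays near background with K188R and repeats across preparations supports direct phosphorylation and justifies site mapping. Similar labelling with both enzymes would suggest contamination. Labelled tau with an unlabelled candidate means no detectable phosphorylation under these conditions, while failure of both is uninformative. We would describe a positive as an in vitro substrate of the DYRK1A kinase domain, leaving its status in cells open.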